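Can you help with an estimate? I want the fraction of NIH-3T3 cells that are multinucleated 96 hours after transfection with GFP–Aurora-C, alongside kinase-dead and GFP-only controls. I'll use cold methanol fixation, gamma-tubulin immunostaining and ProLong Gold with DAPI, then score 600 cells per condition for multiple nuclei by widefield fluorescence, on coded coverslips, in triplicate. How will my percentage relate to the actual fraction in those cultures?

A cell that fails cytokinesis under excess Aurora-C rounds up, abandons its furrow and spreads again with two nuclei. It may then arrest while untransfected neighbours keep dividing. That dilutes multinucleated cells by 96 hours, but the dilution is a real property of the culture and belongs in the requested fraction.

During rinsing and transfer, loosely attached mitotic or dying cells can wash away. To distort the result, that loss would need to be substantial and selective. Multinucleated fibroblasts are generally broad and well attached, and even losing 5% of all cells, every one mononucleated, would only move a true 20% to about 21%. Cold methanol then stops the cell within seconds, leaving no time to divide or merge nuclei. It can weaken GFP fluorescence, but a whole-culture count depends on DAPI, and the nuclei remain in place through staining and mounting.

By day four, a cell may also be pressed against its neighbours, so two adjacent nuclei could be assigned to one cytoplasm. NIH-3T3 cells normally remain a monolayer, however, and faint cytoplasmic gamma-tubulin staining and centrosome position help with assignment. Unless cells pile up, the error is probably a percentage point or two as a rough estimate, and the GFP-only control shows the combined biological and scoring background.

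The percentage should therefore closely match the actual multinucleated fraction of the adherent cultures at 96 hours. At a true 20%, counting 600 cells gives a 95% sampling margin of about three percentage points. The figure describes the whole culture, including untransfected cells.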